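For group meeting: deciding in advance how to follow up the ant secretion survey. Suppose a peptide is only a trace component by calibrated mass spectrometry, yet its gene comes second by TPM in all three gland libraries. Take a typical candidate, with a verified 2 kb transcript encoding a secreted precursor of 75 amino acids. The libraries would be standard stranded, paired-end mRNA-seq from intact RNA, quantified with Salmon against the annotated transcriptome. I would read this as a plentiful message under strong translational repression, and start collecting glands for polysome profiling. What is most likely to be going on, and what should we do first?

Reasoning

Before invoking repression, I'd ask whether your two measurements describe the same molecule. The mass spectrometer measures a secreted peptide, while Salmon credits the gene with any compatible fragment along 2 kb. The coding sequence takes only about 230 bases, so nearly nine tenths of that target is untranslated.

Very short transcripts can get inflated TPMs from the effective length correction, but that should be small here, provided the index holds the verified sequence. Intact RNA makes severe end bias unlikely, strandedness largely excludes an antisense neighbour, and calibration argues against poor ionisation. Three agreeing libraries rule out a fluke, although they would all share an annotation error.

That last possibility worries me. Small secreted peptide genes are easily missed in annotation and often occur in duplicated clusters. If an abundant, unannotated RNA overlaps this transcript or shares sequence with it, Salmon has nowhere else to put those reads. A short noncoding RNA from the untranslated region could do the same. Verifying the 2 kb transcript shows that it exists, but not that it supplied the counts. Peptide retention or unexpected processing remains possible, but matters only once the coding message proves plentiful.

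Repression also asks a lot of the biology, since the gland would be making one of its most abundant messages and barely using it. I think it more likely, though far from certain, that the TPM mostly belongs to another RNA and that the message encoding your peptide is modest.

So first align the existing reads to the genome and inspect coverage along the candidate, comparing the mature peptide's coding region with the rest. A sharp pile elsewhere, or consistent mismatches suggesting a paralogue, would mean fixing the annotation and requantifying. Hold off collecting glands for polysomes unless deep, uniquely assigned coverage runs through the coding sequence.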